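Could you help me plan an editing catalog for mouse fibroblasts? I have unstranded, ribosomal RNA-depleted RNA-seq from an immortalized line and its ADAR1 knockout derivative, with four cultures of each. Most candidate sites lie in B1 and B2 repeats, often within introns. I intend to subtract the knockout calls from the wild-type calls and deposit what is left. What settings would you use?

First, make and sequence an ADAR1/ADAR2 double knockout. Nuclear ADAR2 also edits repeats, particularly intronic ones, so your subtraction could delete many real entries. In human cells it can support nearly half of clustered Alu editing. That estimate rests on narrow evidence and reports conflict, so measure the residual in your fibroblasts.

Pool the wild-type cultures, join mismatches of one type within 100 nucleotides, and keep clusters with at least five sites. Include both A-to-G and T-to-C, and run C-to-T and G-to-A as noise controls. Recount each adequately covered cluster in every genotype as E = G/(A+G), using complementary bases for T-to-C. Deposit those where 1 − E(double)/E(wild type) reaches 0.85, reject those that barely move, and flag the others as ambiguous. Let the single knockout describe ADAR1 dependence only.

Next, run discovery separately on each knockout. Editing-type clusters in excess of controls reveal surviving editing in the single, and that excess should be gone in the double.

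If you cannot make the extra line, list reproducibly reduced calls as ADAR1-dependent and persistent ones as unresolved, unless variants or misalignment explain them.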